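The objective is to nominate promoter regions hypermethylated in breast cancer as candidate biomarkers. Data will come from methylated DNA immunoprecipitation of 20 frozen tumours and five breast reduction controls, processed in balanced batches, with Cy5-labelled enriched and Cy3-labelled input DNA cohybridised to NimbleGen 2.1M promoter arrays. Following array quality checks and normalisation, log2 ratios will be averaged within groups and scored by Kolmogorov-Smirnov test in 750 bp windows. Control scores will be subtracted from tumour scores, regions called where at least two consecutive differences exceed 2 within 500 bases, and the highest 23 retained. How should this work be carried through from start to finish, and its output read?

Let's start with what this method relies on: intact DNA, enough CpGs for capture and, ideally, uniform diploid cells. Frozen tissue and CpG-rich promoters supply the first two. Tumours are often aneuploid, but amplification raises both enriched and input signals, so our ratio largely cancels it.

We also have mixed cells, with more fat and stroma in reduction tissue. Lineage differences could supply some hits, but most promoter islands are unmethylated across normal cell types, so strong gains there remain reasonable nominations.

We therefore proceed by checking tumour content, shearing DNA to a few hundred bases, reserving input, denaturing and immunoprecipitating. We confirm enrichment at known methylated and unmethylated loci, then label, hybridise, check and normalise. After averaging, we compute window scores as −log10 P, subtract control from tumour, apply the calling rule and retain the top 23. That difference is a ranking score, so we inspect individual log2 ratios to see how large each gain is and how many tumours share it.

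We read the output as 23 candidate hypermethylated regions, favouring common changes. We then confirm them with a bisulfite assay in independent tumours and normal breast, including epithelium-rich samples, before assessing biomarker performance.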